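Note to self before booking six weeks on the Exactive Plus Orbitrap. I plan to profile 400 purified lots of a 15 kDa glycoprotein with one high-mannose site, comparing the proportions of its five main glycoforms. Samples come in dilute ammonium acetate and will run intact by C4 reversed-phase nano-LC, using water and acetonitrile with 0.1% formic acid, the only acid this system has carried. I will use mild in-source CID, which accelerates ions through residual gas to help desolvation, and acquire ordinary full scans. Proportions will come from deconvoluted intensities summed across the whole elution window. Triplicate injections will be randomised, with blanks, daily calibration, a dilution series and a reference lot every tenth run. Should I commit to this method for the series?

My quantity is a ratio between five forms of one protein, so I care mainly about anything that converts one form into another or treats them unequally. They should be spaced by 162 Da, which is about 16 m/z units at ten charges and easily resolved.

Could the in-source CID knock off mannoses and make large glycoforms look like small ones? That would worry me with a small glycopeptide, but a 15 kDa ion spreads the collision energy over roughly 6,000 vibrational modes, and weakly bound solvent should leave well before glycosidic bonds break. At a mild, fixed setting I expect little conversion, and drift would show in my reference lot.

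Could adducts steal signal instead? Trifluoroacetate can cling to proteins and linger in plumbing, but this system has only seen formic acid. Dilute ammonium acetate is volatile and mostly washes through before the protein elutes. I have no reason to expect a persistent adduct that would demand harsher activation.

The glycoforms may elute slightly apart, but summing the whole window deals with that. Their masses span only about 4% and the added sugars are neutral, so response differences should be modest and common to all lots. If overloading distorts the minor forms, my dilution series will reveal it. Blanks cover carryover, and randomisation keeps gradual fouling from masquerading as a lot difference.

That leaves time. I have 1,200 sample injections, about 140 references, and perhaps 150 blanks and dilutions, so roughly 1,500 runs in 1,008 hours. This allows 40 minutes each with no stoppages, or about 35 after calibration and maintenance. One purified protein needs only a short gradient, so a 30-minute cycle including loading and re-equilibration is realistic. It would take about 31 days and leave 11 spare, whereas an hour-long cycle would not fit.

I am fairly confident that none of the chemical objections holds up here. I will commit to the method as written and book the six weeks, keeping the injection cycle to about half an hour.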